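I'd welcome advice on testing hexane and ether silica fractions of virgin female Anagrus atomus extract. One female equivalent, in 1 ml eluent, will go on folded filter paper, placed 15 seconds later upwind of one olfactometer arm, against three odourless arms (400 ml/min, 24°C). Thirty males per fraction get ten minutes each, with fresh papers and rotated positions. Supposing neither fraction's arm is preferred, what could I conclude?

Your test arm differs from the other three in carrying solvent as well as female material. A few microlitres would largely evaporate in 15 seconds, but a millilitre will leave folded paper wet. That is roughly 0.7 g of hexane or ether, or about 200 ml of vapour. Even if only half remains, spreading it through the four litres passing in ten minutes at 400 ml/min gives roughly 2 to 3%, with more early on. That could readily repel or partly narcotise such tiny wasps, and evaporative cooling will also slow pheromone release. Rotation and fresh papers won't cancel this, because the solvent always accompanies the fraction.

Separately, attraction might require compounds that the silica has split between fractions, so both could be inactive alone.

You could conclude only that neither fraction attracted males as delivered. Solvent masking is too likely for you to call them inactive or rule out a pheromone. Gently concentrate each female equivalent to a few microlitres, let the paper dry, and put identically treated solvent in the control arms. Check solvent against clean air, and include whole extract and recombined fractions. If those attract males while the single fractions don't, you have evidence for a blend.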